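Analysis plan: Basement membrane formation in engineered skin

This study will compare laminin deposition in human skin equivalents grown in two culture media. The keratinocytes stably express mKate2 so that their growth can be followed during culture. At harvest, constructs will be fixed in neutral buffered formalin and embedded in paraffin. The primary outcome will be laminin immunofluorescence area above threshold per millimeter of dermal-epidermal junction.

Laminin will be detected with Alexa Fluor 647, excited near 640 nm. We will avoid Alexa Fluor 594 because native mKate2 fluorescence can persist after embedding and dewaxing, adding keratinocytes to the area measured through Texas Red filters. Masking those cells could remove adjoining laminin.

Persistence is supported only qualitatively, in mouse airway. We will therefore first image DAPI-only sections of labeled and unlabeled constructs, matched for medium, processing and exposure. The final threshold must give negligible area in reporter-only sections, and stain specificity will be checked in unlabeled constructs.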